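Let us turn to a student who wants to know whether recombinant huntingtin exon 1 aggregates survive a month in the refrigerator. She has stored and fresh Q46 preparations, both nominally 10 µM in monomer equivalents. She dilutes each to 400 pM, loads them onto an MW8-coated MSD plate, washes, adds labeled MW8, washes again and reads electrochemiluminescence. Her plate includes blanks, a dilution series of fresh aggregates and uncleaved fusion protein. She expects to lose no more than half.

Has she diluted too far? Recall when that happens with these aggregates. In TR-FRET, where MW8 serves as donor and acceptor and unbound label stays in the well, detection begins at roughly 40 nM. A picomolar sample would read as blank, and you would need several hundred nanomolar.

But look at her plate. She captures the aggregates, washes and reads electrochemiluminescence. In that format the same antibody detects roughly 20 pM and covers about four log units. If she loses half, she still has 200 pM, about ten times the limit. Her dilution is sensible, and raising it to hundreds of nanomolar would do harm, because unaggregated protein begins to register at about 1–20 nM.

So she goes ahead as planned. Exact limits are not well established across preparations, and her own standards will show whether both samples fall in the usable range. She confirms that the fusion control stays near blank, reads both concentrations from the curve, and divides stored by fresh to obtain the fraction of detectable aggregate remaining.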